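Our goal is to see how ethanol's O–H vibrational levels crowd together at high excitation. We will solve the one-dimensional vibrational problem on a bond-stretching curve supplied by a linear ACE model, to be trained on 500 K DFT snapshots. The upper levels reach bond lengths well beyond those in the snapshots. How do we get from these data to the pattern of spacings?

The spacings depend on the extrapolated curve. Each training energy equals Σ_Z N_Z E0(Z), the isolated-atom energies weighted by atom counts, plus binding energy. Every snapshot has the same composition, so the data cannot separate these contributions, and you must supply the first.

Compute E0(Z) with matching DFT settings, fix the one-body terms there, and fit the uncentered remainder together with forces. Mean-referenced and force-only fits test slightly better, but only this fit follows ethanol's DFT stretch qualitatively. Since spacings need more than qualitative agreement, check about ten stretched DFT points, add training data where they disagree, and solve once a fresh scan matches.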